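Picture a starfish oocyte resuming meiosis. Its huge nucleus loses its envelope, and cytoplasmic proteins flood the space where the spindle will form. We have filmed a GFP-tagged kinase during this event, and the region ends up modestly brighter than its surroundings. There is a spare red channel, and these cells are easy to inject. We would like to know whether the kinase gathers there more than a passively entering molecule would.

Choose your reference by chemistry before size. Dextran is customary, but in worm embryos it collects in the spindle region across sizes, so dividing by it can cancel real enrichment. Polyethylene glycol (PEG) does not collect there. That evidence is limited and may not transfer to starfish, so inject red, nonreactive PEG alone first. Its region-to-cytoplasm ratio should start low and settle near one, matching the final level of free GFP in separate oocytes. If it overshoots, change the dye or polymer. Once it passes, divide the kinase's ratio by PEG's at the plateau.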